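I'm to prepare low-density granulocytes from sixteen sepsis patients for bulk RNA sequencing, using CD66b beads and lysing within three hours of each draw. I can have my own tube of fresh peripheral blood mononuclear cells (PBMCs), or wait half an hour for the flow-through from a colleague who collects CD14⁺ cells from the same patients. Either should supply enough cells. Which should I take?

Most people would worry about RNA decaying during the wait, but both routes keep the cells intact until lysis within the same three hours.

What bothers me is that with my own tube, one marker decides identity, in very abnormal blood. A marker is only known to be exclusive among the populations someone has checked, and elsewhere it can gather in strangers. Listeria typing has this trouble: strains of other serotypes can give the PCR bands assigned to 1/2b, inflating its count.

Here the strangers are known, though their frequency isn't. In septic PBMCs, CD66b beads can capture CD66b-low CD14⁺CD15⁻ monocytic cells alongside CD66b-high granulocytes. Both count toward purity, and I'd credit granulocytes with monocytic transcripts. If such cells were a tenth of the product and yielded five times the RNA each, they'd supply 36% of it.

I'll take the flow-through, since it has been depleted of CD14⁺ cells. Depletion can be incomplete, so I'll stain every preparation before and after selection, plot CD66b against CD14 on live singlets with monocytes inside the scatter gate, and record both shares for each patient.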